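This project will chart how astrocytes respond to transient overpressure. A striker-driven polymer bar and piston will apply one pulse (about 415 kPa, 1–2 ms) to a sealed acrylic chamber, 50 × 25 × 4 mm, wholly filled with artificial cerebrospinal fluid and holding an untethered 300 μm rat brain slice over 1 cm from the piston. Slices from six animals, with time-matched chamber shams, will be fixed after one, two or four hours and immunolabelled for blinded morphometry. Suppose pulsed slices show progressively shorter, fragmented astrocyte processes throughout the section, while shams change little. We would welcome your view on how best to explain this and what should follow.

I'll begin with the fluid and the box, since starved, acidotic astrocytes also bead and fragment. The sealed chamber holds about 5 mL without fresh oxygen, but that is ample for one slice over a brief stay. The shams share the enclosure, acrylic, cutting, transfers and fixative, and they change little. Those steps might sensitise the tissue, but they cannot by themselves explain the difference.

Next I wonder what the piston and walls do besides raising pressure. At 415 kPa, watery tissue compresses by only roughly 0.02%, while flexing acrylic could move the fluid and shear a loose slice. Still, the slice is nearly neutrally buoyant, should largely travel with the fluid and is well clear of the piston, and complete filling limits sloshing. Scraping or bubble collapse would need to be extensive to explain this result, and I would expect surface damage, tears or focal patches. Delayed change throughout the section fits those poorly, although small, rapid deformations could be part of how the pulse acts.

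Then there is the antibody. If it targets GFAP, I am seeing the filament skeleton, and proteolysis could break up the staining while the membrane remains continuous. That is plausible enough to limit claims about physical severing, but it would still be a cellular response to the pulse.

My best explanation is therefore progressive, pulse-induced astrocyte injury resembling clasmatodendrosis, arising within the tissue without circulation or systemic inflammation. A plausible, unproven route is transient membrane permeability or channel opening, followed by calcium entry, mitochondrial stress and calpain-mediated cytoskeletal breakdown. I would next vary pulse amplitude, recording chamber pressure and slice motion at high speed, and confirm fragmentation with a cell-filling label. Early dye uptake, calcium imaging and rescue by calpain inhibition would test the mechanism, while viability and neuronal markers would show whether the injury is lethal and selective for astrocytes.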